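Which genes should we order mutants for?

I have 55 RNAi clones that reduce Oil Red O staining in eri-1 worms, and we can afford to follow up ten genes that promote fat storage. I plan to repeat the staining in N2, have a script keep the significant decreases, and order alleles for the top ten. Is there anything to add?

Test both directions, and reserve some money for clones that increase staining in N2. Many hits will weaken, but a few may flip strongly, and your script would discard them.

Stain stage-matched strains together, normalizing each to its own empty vector. Repeat any clone whose log-ratio confidence intervals sit on opposite sides of zero. Then dilute it with empty-vector bacteria in eri-1. Increased staining implicates knockdown depth; failing that, compare gut with neuronal RNAi. These explanations are plausible but untested, so check the mutant before saying such a gene promotes storage.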